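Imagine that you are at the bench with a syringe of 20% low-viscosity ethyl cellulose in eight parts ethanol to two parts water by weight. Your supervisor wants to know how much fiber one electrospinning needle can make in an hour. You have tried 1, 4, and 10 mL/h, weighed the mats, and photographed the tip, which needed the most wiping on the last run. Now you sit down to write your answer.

Report that the limit lies below 10 mL/h, and you could miss about a hundredfold gain over the usual slow feed. You stopped in a bad stretch that has a far side. Go back to the hood, ground the collector, and try 30, 60, 100, and 150. At those last two rates, watch the cone pull inside the needle as the jet settles. Will it splatter? You should actually get porous microfibers, unbeaded and more uniform than your slowest sample. This rests on one formulation and apparatus, so repeat it and check by microscopy.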